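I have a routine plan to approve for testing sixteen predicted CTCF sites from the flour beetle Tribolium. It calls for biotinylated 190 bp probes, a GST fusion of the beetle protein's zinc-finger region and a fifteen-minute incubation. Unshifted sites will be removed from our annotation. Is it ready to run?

I hesitate over judging a protein by an excerpt. Surrounding components can add contacts or maintain a binding shape, and without them real partners get rejected. Certain nanobodies, which are small antibody fragments, look like nonbinders on cells until a drug occupies their receptor. Our missing helper would be the rest of CTCF, and our annotation could end up too short.

In Drosophila, the fingers alone do miss sites that full-length CTCF shifts, for reasons still unsettled. For the beetle that is only a suspicion, but I want it checked. I'll add full-length GST-CTCF, trying E. coli since it makes the fly version in active form. We'll titrate both constructs at equal molarity, with GST alone, a known site and an unrelated probe. No site leaves the annotation unless it stays unshifted across a full-length titration that shifts the known one.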